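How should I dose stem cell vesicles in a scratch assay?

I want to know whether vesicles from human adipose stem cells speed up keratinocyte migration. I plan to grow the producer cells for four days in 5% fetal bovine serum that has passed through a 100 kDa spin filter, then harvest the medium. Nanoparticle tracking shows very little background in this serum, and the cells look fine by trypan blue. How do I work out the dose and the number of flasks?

Change the serum preparation before calculating either, because both depend on the condition of your producer cells. A 100 kDa membrane holds back most serum protein and roughly half the TGFβ activity. Stem cells can then divide slowly and yield fewer vesicles while still excluding trypan blue. Going up to 10% serum is not a dependable rescue.

Use polyethylene glycol (PEG) precipitation, which should clear about as many particles while leaving roughly four times as much protein.

1. Make sterile 50% w/v PEG 6000 and add 25 mL to 100 mL serum, giving 10% PEG.
2. Leave it overnight at 4°C, then spin at 1,500 × g for 30 minutes.
3. Sterile-filter the supernatant and use it at 5%. Your medium now holds the equivalent of 4% original serum and up to 0.5% PEG.
4. For each lot, divide percent particles removed by percent protein lost, correcting for dilution. Higher is better, provided depletion is adequate. If it is not, try 10–16% PEG and take the lowest level that works, since extra PEG costs protein.
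5. Count cells over your four days alongside cultures in 4% untreated serum.
6. Process conditioned and cell-free medium identically. The ratio of their particle counts indicates purity, and the difference estimates yield.

Base a pilot dose series on that difference. The number of flasks is the total particles needed divided by the net yield per flask. Give some scratches the cell-free preparation and others PEG alone, so that you do not credit your vesicles with an effect of the medium.

Support for this recipe is limited to one laboratory and one stem cell type at 5%, so the growth check matters. Counts also include lipoproteins and aggregates, and residual PEG has untested effects on vesicle formation, cargo and uptake. If you cannot accept PEG, spin serum diluted to 25% at 120,000 × g for 18 hours and expect more bovine background.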